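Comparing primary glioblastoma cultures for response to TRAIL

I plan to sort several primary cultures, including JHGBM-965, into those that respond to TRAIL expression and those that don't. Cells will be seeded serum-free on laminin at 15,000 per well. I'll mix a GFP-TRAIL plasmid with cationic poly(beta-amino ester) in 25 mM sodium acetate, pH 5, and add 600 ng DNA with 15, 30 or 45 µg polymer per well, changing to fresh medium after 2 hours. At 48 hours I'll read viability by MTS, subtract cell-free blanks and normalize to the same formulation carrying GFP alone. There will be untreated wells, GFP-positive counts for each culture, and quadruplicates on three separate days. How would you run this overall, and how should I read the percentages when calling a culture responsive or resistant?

Your key comparison is TRAIL against GFP at the same polymer dose, so I would first ask whether the particles could themselves blunt TRAIL killing. To make a sensitive culture look resistant, they would have to suppress apoptosis strongly for most of two days. These polyesters hydrolyse over hours, and you remove the excess at 2 hours, before much TRAIL is made. Any lingering stress is at least as likely to sensitize cells, so protection is an unlikely explanation for survival.

Polymer toxicity matters more, since your doses are 25, 50 and 75 times the DNA mass. The matched GFP control accounts for moderate toxicity, but the ratio becomes unreliable if most control cells die. Your untreated wells will reveal that.

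Delivery will also vary between cultures. TRAIL can kill untransfected neighbours, so death may exceed the transfected fraction, but survival means little when only a few percent of cells express it. Take your efficiency counts from the GFP-only wells, because TRAIL may remove the very cells you want to count.

I would run it as planned. For each culture, choose the dose giving the best transfection while keeping GFP-only viability above roughly 70 to 80% of untreated, and report all three doses. Calculate viability as 100 times the blank-subtracted TRAIL signal divided by the matched GFP signal, so 40% means a 60% loss of viable-cell signal attributable to TRAIL. As rough working thresholds, call a culture responsive if it is consistently below 70%, resistant if it stays above 85 to 90% despite good transfection (say 30% or more), and intermediate between those. Poorly transfected survivors remain unclassified, and recombinant TRAIL can help resolve them. Apply the same rules to JHGBM-965, whose response cannot be predicted from the design alone.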